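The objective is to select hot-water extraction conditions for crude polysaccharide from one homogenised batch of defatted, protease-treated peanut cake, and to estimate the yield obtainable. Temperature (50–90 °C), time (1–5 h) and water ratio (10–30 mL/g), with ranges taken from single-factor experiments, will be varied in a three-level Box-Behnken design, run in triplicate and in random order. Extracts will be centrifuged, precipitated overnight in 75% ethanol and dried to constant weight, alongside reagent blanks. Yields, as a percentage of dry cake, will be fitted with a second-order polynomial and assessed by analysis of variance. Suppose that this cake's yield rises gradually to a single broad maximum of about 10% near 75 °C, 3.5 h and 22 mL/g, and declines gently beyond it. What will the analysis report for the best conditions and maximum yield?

Your suggested optimum lies comfortably inside the design. The centre is 70 °C, 3 h and 20 mL/g, so the peak sits only about 0.25, 0.25 and 0.2 coded units away. The replicated centre runs will therefore measure a yield already very close to the maximum, while the edge points establish the curvature around it.

The main question is whether a quadratic through three levels per factor can represent that surface. It would mislead if there were a narrow peak between levels, a sudden threshold or a steep collapse on one side. You have specified a gradual rise, one broad maximum and a gentle decline, which is just the shape a quadratic approximates well. Some asymmetry could move the fitted optimum by a few degrees or a few tens of minutes, but on a broad summit that costs very little yield. As a rough illustration, if moving one full coded unit from the peak loses two percentage points, missing it by 0.2 units loses only 0.08 points. With the centre runs anchoring the fit, I would expect prediction bias of a few tenths of a point at most, too little to change your choice.

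The precipitate will also contain some peptides and minerals, which reagent blanks cannot remove. That would matter for a claim about pure polysaccharide, but your stated response is crude yield, for which drying and weighing is appropriate.

The analysis should report an interior maximum near 75 °C, 3.5 h and 22 mL/g, with a predicted crude yield of about 10% of dry cake. Expect negative squared terms and, with ordinary weighing and extraction precision, a significant model with little practically important lack of fit. The yield will be pinned down more tightly than the exact settings, and a confirmation extraction at the fitted conditions should come out close to 10%.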